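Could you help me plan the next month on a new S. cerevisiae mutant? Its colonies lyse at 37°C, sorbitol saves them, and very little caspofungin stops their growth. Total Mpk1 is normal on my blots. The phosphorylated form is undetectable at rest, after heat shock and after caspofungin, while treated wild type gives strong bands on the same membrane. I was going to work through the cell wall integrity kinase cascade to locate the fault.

Lysis that sorbitol prevents arises when the wall cannot contain the cell's pressure. When it comes with constantly phosphorylated Mpk1, glycerol buildup behind a fortified wall needs considering. Your mutant cannot activate Mpk1 at all, which points to a failed stress response, so proceed with the cascade.

Sequence PKC1, BCK1, MKK1 and MKK2, then introduce activated PKC1 and BCK1 alleles separately and repeat the blot. Restored phosphorylation suggests a fault at or above the activated step. If neither restores it, look further downstream, including at Mpk1 itself.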